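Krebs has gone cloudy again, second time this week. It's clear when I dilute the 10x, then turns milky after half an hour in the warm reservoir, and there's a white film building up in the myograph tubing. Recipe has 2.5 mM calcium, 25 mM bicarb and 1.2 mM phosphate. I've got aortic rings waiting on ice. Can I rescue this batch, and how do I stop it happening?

That's almost certainly calcium carbonate and phosphate precipitating, and I'd discard the batch. Gassing may clear a faint haze, but once it's milky you can't trust the free calcium. Your rings will keep for a few hours in fresh, cold, pre-gassed Krebs.

The likeliest cause is too little CO2, since warm bicarbonate buffer loses it and turns alkaline. Check the reservoir pH before dumping it. If it's above about 7.6, look for an empty cylinder, a blocked bubbler or pure oxygen connected instead of 95% O2/5% CO2. If it's 7.4, suspect the stock and remake it, checking the weights and calcium chloride hydrate.

For today, make a litre from powders, leaving out the calcium. Gas it at nearly full volume for 15 to 20 minutes, then slowly stir in 2.5 mL of 1 M calcium chloride and top up. Keep it bubbling and loosely covered, and confirm pH 7.4 at 37°C. In future, leave both calcium and bicarbonate out of the 10x. If it still clouds, 1.6 mM calcium works for aorta, provided you use it throughout the study.

While it gasses, clear the film, which seeds more precipitate. Flush the tubing and chambers with 5 to 8% acetic acid for about three minutes, then rinse thoroughly with distilled water before mounting.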